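A cytometrist tends to take dimmer staining as evidence of less protein. For the receptor TIM-3 in cultured T cells, that reading can be backwards. Late cultures contain more of it, but much lies behind the cell membrane, where an antibody added to living cells cannot bind it.

A blank nematode larva can be equally deceptive. Its cuticle blocks antibodies unless sufficiently digested, and some strains, for unexplained reasons, take much longer to open. Both measurements undercount whatever is sheltered from the surrounding liquid.

**Worked case**

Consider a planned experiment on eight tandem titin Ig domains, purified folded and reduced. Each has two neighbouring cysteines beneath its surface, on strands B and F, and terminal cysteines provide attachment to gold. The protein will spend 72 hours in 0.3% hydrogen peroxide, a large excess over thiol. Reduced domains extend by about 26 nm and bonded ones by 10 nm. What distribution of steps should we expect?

The excess describes the liquid, whereas the reaction must take place in a sheltered site. Concentration outside a barrier says little about concentration behind it. Peroxide is in the antibody's position, with the fold probably acting as membrane or cuticle. For titin, the shortfall is known to be large: expect mainly 26 nm steps, which could be misread as showing that B and F cannot pair.

To obtain mainly 10 nm steps, there is no need to breach the structure as a microscopist would. Include 1 mM CuCl₂ with the peroxide, in buffer lacking chelators and reductants, and one night oxidizes most buried pairs. Move from 4 °C to room temperature if conversion is low. Before size exclusion and pulling, apply 20 mM TCEP for 30–60 minutes on ice, so that the exposed cysteines can bind gold again while the internal bonds remain closed.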